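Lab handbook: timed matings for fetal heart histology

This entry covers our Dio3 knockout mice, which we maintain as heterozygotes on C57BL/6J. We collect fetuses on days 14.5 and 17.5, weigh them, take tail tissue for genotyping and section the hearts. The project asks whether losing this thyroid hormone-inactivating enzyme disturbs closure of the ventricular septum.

Littermate controls are customary, but Dio3 acts in the uterus and placenta, so those controls may also develop abnormally and mask defects.

1. Mate wild-type pairs alongside every intercross, matching colony, age and parity, to obtain unaffected pregnancies.
2. Keep both wild-type groups separate, because pooling blurs the baseline.
3. Score hearts blind and compare genotypes within litters to measure the fetus's own contribution.
4. Compare wild types between crosses to expose litter-wide effects. Count dams as replicates, because siblings share one pregnancy.
5. Add both differences to get the total departure from normal.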